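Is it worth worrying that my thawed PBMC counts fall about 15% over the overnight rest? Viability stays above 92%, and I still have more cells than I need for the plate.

No, losing about 15% over an overnight rest is normal. Some cells damaged by freezing look alive at thaw and die over the following hours, and some monocytes stick to the plastic. With viability above 92% and cells to spare, I wouldn't change anything.

Just plate from the post-rest count and keep the rest about the same length between runs. Log recovery alongside viability, and look again only if losses start regularly exceeding roughly 30% or your positive control weakens.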